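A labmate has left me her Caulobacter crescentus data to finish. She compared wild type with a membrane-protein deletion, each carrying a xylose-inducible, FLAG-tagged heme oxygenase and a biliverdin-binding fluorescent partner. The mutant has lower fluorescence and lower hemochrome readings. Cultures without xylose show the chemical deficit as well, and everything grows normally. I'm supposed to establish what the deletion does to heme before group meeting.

What I'm missing is any measurement from cells without the sensor. Her no-xylose cultures could still make oxygenase, and the mutant may respond to that heme consumption differently from wild type. Neither healthy growth nor chemical agreement excludes this. The deletion by itself could even raise heme.

I'll grow replicate empty-vector cultures of both genotypes alongside induced and uninduced sensor cultures, keeping medium, heme supply, and harvest time identical. From chemical heme per biomass, I'll get R = mutant / wild type for each condition. The empty-vector R answers the question I was given. A confidence interval on log(R with sensor) − log(R with empty vector) will show whether the construct changes the effect, and a FLAG blot of uninduced cells will check for leakage.

I'll confirm the empty-vector result by both hemochrome and porphyrin fluorescence, subtracting unheated blanks for the latter and leaving any conflict unresolved. Reversal has little documentation, so I won't assume it happens here. Until these measurements exist, my slide will claim a deficit only in sensor-bearing strains.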